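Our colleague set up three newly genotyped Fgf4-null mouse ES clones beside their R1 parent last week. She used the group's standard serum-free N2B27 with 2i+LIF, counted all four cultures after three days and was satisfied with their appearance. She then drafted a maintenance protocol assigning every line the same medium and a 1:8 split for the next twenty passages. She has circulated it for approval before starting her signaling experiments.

The protocol needs revising for the knockouts. Three days of growth says little about twenty passages, over which Fgf4-null proliferation can drop severely in this medium. Existing MEK inhibition does not rule that out.

She should transfer the clones to fibronectin, supplement their 2i+LIF with 10% fetal bovine serum and let their counts set the splits. Signaling experiments should begin only after at least one day without serum, which would otherwise contribute its own signals.

Because the recommendation comes without reported growth curves, she should record her own, ideally with serum-free wells alongside.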